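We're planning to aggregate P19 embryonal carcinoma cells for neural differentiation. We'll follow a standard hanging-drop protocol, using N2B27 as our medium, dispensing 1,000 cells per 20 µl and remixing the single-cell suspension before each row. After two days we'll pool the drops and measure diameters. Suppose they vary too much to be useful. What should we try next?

Most people would blame cells settling during dispensing, but your remixing takes care of that. I'd look at the step from equal portions to equal products. It works only if each portion assembles into one object, and a method that achieves this in its original medium carries no guarantee in another.

Standard P19 protocols use serum, and your drops won't. If each drop divides its cells among several aggregates, these will be smaller and probably more variable than intended, and you could waste weeks refining your pipetting. Mouse embryonic stem cells typically behave this way in N2B27 drops of 800–1,000 cells, although they form single aggregates in drops with serum and LIF, and in round-bottomed wells with N2B27. Nobody knows which component matters, so for P19 this is only a suspicion.

To settle it, photograph about ten intact drops just before pooling, and count and measure the aggregates in each. Alongside, seed the same counted suspension into a non-adherent, round-bottomed 96-well plate at a few cell numbers. If the suspicion is right, the drops should show several unequal bodies apiece. Inspect the wells at 48 hours, and if they hold one each with a tighter size spread, switch to them and keep the aggregates separate.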